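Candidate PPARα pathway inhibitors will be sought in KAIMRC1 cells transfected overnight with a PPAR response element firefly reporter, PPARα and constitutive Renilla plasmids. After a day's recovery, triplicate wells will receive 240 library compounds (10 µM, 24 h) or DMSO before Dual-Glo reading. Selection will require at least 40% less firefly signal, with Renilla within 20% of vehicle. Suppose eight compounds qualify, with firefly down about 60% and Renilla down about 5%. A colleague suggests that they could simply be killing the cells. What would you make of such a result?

Your colleague's explanation would have to account for the Renilla signal, which comes from the same transfected population in the same wells. Losing enough cells to cut firefly by 60% should cut Renilla heavily too, and you see only 5%. Cell loss could be masked if a compound also boosted Renilla expression, or if injury began so late that the shorter-lived firefly enzyme fell first. Either could explain an odd hit, but neither is likely to leave Renilla so close to vehicle for all eight over 24 hours.

What the ratio does not cancel is an effect on just one enzyme. Firefly and Renilla luciferases use different substrates and chemistry, and Dual-Glo is normally added straight to the medium, so the compounds are still present during reading. Firefly inhibitors make up roughly a few percent of typical libraries, which is comparable to your eight in 240. Some stabilise the enzyme and actually raise its signal in cells, so this need not explain your hits, but it could account for several.

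I would read the result as a selective fall in firefly output that is very unlikely to reflect cell killing, and keep all eight as candidates. Before calling them PPARα pathway inhibitors, add each to firefly-containing lysate just before reading and test it in cells with a constitutive firefly reporter. Take those that are inactive in both through a dose response and an endogenous target such as CPT1A or PDK4.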